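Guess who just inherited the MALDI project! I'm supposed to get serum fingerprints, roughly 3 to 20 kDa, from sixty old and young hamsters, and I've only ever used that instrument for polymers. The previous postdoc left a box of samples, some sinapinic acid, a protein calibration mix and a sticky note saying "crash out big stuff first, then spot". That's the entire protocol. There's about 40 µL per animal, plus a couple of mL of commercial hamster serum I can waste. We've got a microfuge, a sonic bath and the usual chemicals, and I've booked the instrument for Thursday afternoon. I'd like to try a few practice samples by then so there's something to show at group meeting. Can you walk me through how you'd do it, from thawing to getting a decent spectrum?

The sticky note almost certainly means acetonitrile precipitation, which you can easily try by Thursday. Thaw the commercial serum on ice and spin it clear. Mix 10 µL with 20 µL water, then add 45 µL acetonitrile, giving 60%. Stick to pure water, since salt from PBS or other buffers can bring the small proteins down too. Vortex, sonicate for 10 minutes, spin at 14,000 g for 10 minutes and keep the supernatant. I'd expect about 60% to work best, but check with 50% and 70% too, in triplicate. Too little solvent leaves albumin behind, while too much costs you small proteins.

Make fresh sinapinic acid at 10 mg/mL in 50% acetonitrile with 0.1% TFA. Mix it 1:1 with supernatant, spot 1 µL and air dry, with calibrant alongside. Use a thoroughly cleaned plate and leave out the salts you add for polymers.

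Run in linear positive mode over 2 to 20 kDa, deflecting the low masses. Set the laser just above where peaks appear and sum 1,000 to 2,000 shots across each spot. A decent spectrum has a few dozen reproducible peaks, mostly below 10 kDa.

If the calibrant looks poor too, check the matrix and settings. If only serum fails, suspect salt and rinse the dried spot briefly with cold 0.1% TFA, or evaporate the extract's acetonitrile and desalt on a C4 tip.

Overlaid replicates will make a good slide. Once they agree, run the hamsters with ages mixed across the plate, three spots each.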